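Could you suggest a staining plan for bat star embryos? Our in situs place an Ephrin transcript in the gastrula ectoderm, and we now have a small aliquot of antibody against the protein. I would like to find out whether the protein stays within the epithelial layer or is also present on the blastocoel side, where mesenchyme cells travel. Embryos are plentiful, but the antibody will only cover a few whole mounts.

Most people would begin with seawater formaldehyde or cold methanol. In sea urchins, both give persuasive ectodermal staining while losing the basal cytonemes, thin actin projections up to 15 µm long, that hold most Ephrin signal. Ordinary buffered formaldehyde is no better, but 20 minutes in cytoskeleton-stabilizing PEM fixative retains them. That knowledge is qualitative and limited to one ligand in one species, so spend embryos testing it before spending antibody.

Mix a conventional PEM fixative fresh: 100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂ and 4% formaldehyde, pH 6.8. Remove nearly all seawater to spare the EGTA, add at least 20 volumes, and wait 20 minutes at room temperature. Fix siblings in seawater formaldehyde, wash both sets gently in PBS, and apply phalloidin.

If PEM retains long basal threads and an intact blastocoel, use it for your antibody. Image at least 15 µm beneath the epithelium and look for overlap with actin. If neither set shows threads, examine live embryos expressing membrane GFP before deciding that bat stars lack them.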